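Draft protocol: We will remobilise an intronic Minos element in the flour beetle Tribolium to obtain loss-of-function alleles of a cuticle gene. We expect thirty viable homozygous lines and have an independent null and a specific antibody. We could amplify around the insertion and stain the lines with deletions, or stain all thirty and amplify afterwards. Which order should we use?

Comments: The first order lets a size requirement eliminate candidates before anything else can speak for them. Requirements shaped by strong, ordinary examples tend to exclude the subtle ones. Software that finds drug pockets by counting simulated probes misses real receptor pockets under its standard cutoff, probably because other sites compete for the probes.

Here the visible deletion is the qualifying score, so small or distant lesions would be discarded as precise excisions. In Drosophila, Minos excision can leave intact exons but no detectable protein, possibly through intronic damage. The evidence is thin, and in beetles it remains a suspicion, which the second order tests.

1. Confirm that staining disappears in the null.
2. Stain all thirty lines beside wild-type and null controls, keeping reproducibly weak ones regardless of band size.
3. Cross these to the null and look for failure to complement.
4. Sequence the whole locus, including introns, against the parental chromosome.
5. Require normal protein and phenotype of any excision control.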